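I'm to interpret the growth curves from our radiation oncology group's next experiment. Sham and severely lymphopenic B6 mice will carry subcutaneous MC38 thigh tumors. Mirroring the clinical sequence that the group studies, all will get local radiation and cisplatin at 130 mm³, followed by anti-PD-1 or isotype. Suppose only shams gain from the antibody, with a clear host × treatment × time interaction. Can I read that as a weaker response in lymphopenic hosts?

These curves reflect both the host and how hard the tumor is to control. Just-palpable MC38 can respond in both hosts, while advanced tumors can resist antibody alone in both, and either outcome can hide a deficit. Here, advanced tumors get chemoradiotherapy first and the hosts separate, so neither problem applies. Labs differ on whether antibody alone works at this size, and I'd pilot that before calling chemoradiotherapy necessary. For the group's question, I'll take the result at face value: severe lymphopenia weakens PD-1 blockade after chemoradiotherapy in this model.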